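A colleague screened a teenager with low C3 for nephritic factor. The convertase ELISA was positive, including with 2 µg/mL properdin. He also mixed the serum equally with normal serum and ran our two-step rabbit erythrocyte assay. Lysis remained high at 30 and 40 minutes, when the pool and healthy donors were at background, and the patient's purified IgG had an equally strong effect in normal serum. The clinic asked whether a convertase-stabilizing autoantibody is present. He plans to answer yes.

Score the late hemolysis against the controls, because that measurement directly answers the clinic's question. The existing data are enough to do this in the ordinary way.

1. Confirm on the worksheet that convertases were assembled under C5 blockade and that the patient and pool were run together.
2. Average the patient's lysis at 30 and 40 minutes. These times are suitable because the controls had already reached background.
3. Divide that average by the corresponding average for pooled normal serum.
4. Compare the ratio with the healthy donors' mean ratio plus three standard deviations. The donors were all at background, so no high outlier is distorting the cutoff.
5. Record the purified IgG result as confirmation that the activity belongs to an antibody.
6. With the ratio above cutoff, report that C3 nephritic factor is detected, and attach the ELISA values as supporting evidence of binding.

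A positive ELISA with added properdin can mislead when it stands alone or accompanies a negative whole-serum assay. Some antibodies still bind at 2 µg/mL, which is below the circulating concentration, but stabilize the convertase in serum only when properdin is blocked. Such samples need functional testing with and without properdin before anyone can say how they behave.

This patient's sample prolonged convertase activity in a mixture that was half normal serum, with its properdin intact. The purified IgG was just as effective, well beyond the weak activity that a properdin-inhibited antibody can show after purification. Properdin is therefore not concealing the activity, and the binding result agrees with function.

The clinic requested detection, and his answer makes no claim about subtype. Neither a properdin-blocked run nor a titration would change it. He should complete the routine calculation and send the report as planned.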